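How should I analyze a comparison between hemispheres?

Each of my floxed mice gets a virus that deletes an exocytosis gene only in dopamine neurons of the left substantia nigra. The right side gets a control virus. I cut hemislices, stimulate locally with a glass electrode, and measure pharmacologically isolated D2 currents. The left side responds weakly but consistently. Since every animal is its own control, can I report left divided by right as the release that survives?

Best answer: An electrically evoked midbrain D2 current includes input from norepinephrine axons as well as dopamine neurons. Your deletion spares those axons, so they could provide a small part of the right-hand response and something like half of the left. Pairing cannot cancel this added current, and your ratio would come out too high.

Treat both sides alike, using one cell per hemislice and one train per minute. Take a three-peak baseline average. Wash in 1 µM UK14,304, an α2 agonist that quiets those axons, and average three stable peaks after roughly eight minutes. Then change to 1 µM idazoxan for another eight and look for recovery, so that you aren't mistaking rundown for inhibition.

Average each side within each mouse, then report 100 × mean left / mean right using the amplitudes in UK14,304. Bootstrap whole mice to preserve the pairing, and include the baseline ratio for comparison.

Both sides should lose similar absolute currents. Whatever persists could still reflect leftover protein, untransduced neurons or incompletely suppressed axons.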